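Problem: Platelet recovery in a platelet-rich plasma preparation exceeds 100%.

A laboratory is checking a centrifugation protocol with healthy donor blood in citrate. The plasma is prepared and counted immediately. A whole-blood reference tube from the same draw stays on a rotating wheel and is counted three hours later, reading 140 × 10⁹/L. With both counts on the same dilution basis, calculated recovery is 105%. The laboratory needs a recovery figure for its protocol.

A hasty report would overstate recovery and suggest that the donor has low platelets. The reference count is the likely fault. Gentle rotation clumps platelets in citrate, roughly doubling the three-hour loss to around 30%. A routine storage allowance of 10–20% is insufficient, and recounting by fluorescence will not restore the loss.

Estimate the starting count by dividing by the fraction remaining. Here, 140 / 0.70 is about 200 × 10⁹/L, a normal value. Recovery equals product count × product volume / (starting count × starting volume), so it falls to 105% × 0.70, or roughly three quarters. Keep the measured figures and label this estimate approximate, since losses depend on the donor, analyzer, temperature and mixer.

For the protocol figure, repeat the preparation and count the starting citrate blood immediately. Even 15 minutes on the wheel can cost about a tenth. If the reference must wait, EDTA barely changes, although it can read above fresh citrate. Magnesium sulfate holds steady only if left still, and three hours of rotation depletes it about as much as citrate.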